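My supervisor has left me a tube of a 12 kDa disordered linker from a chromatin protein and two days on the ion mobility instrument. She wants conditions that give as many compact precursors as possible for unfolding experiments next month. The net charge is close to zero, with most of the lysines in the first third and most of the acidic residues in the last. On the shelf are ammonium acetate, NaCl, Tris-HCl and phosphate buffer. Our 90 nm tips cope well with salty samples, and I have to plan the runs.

I should begin with where the charges sit, since the net charge tells me little. Opposite ends can attract and hold this chain together. My instinct from folded proteins is to add NaCl for compact ions, but here it should screen that attraction, open the chain and push the spectrum to higher charge. A few sodium adducts will not close it again.

The main decision is therefore to keep ionic strength low. I calculate it as I = ½Σcᵢzᵢ², with concentration c and charge z for every ion, including ammonium and acetate. My first choice is 20 mM ammonium acetate alone, at I = 20 mM. For comparison I will make 120 mM ammonium acetate, and 20 mM ammonium acetate with 100 mM NaCl. Both have I = 120 mM, and I expect both to deplete compact ions.

Buffer chemistry is a separate question. Tris-HCl might favour compaction and phosphate might not, but the formula cannot rank them, so each needs its own run.

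I will keep one tip size and one set of gentle source settings, and acquire replicate mobility data for every charge state. Each collision cross section (CCS) distribution gets normalised to unit area, weighted by its share of spectral intensity, and added to the total. From that total I will compare mean CCS and compact fraction, using a fixed boundary. Following one state would miss protein moving into others. The precursor will be an intense, low-charge ion that measures as compact.

To establish that the shift comes from solution, I will check that CCS barely changes with adduct count and that a similarly sized folded protein does not expand. Spare material can go to NMR, where expansion means slower diffusion, and coarse-grained simulations could test the direction too.

The precedent is thin, and specific metal binding could reverse the trend. I will report relative populations of trapped ions without claiming exact solution structures.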